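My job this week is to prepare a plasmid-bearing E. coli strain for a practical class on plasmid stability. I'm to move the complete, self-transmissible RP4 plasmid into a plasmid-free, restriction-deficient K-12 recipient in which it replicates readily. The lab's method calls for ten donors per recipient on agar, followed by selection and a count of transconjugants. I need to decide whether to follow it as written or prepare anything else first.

The ratio makes me pause. Ten RP4 donors per recipient cause heavy losses of E. coli when the DNA being delivered is an ordinary suicide transposon vector. Those vectors leave out entry exclusion, so the recipient stays exposed to repeated mating. If I needed a big library from one, I would put trbK in the transposon.

Here, though, I'm moving the whole of RP4. It already encodes trbK and protects each new host once it establishes. The remaining worry would be a recipient that destroys incoming DNA through restriction or CRISPR defences, but this strain maintains RP4 readily. Another copy of the gene would be cloning for no benefit.

So I'll grow both parents, wash away the antibiotics, mix them as specified and mate them on agar. I'll plate dilutions on medium that selects for RP4 and against the donor, with each parent plated alone as a control. Then I'll count transconjugants and streak a few to purity for the class. I'm following the method as written.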